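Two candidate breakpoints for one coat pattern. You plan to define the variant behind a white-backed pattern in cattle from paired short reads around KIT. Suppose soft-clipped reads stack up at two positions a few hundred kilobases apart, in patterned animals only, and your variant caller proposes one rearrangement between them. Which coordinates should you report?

Sequence across both positions before reporting either. At cattle KIT, one segment absent from the reference can cause clipping where it belongs and also at an intact site far away, where the aligner misplaces its reads. Both stacks follow the same allele, so agreement with coat pattern cannot locate the change.

To resolve it, prepare high-molecular-weight DNA from patterned and solid animals, preferably homozygotes, since PCR favours the shorter allele. Run long-range PCR over each position from cleanly aligned flanks. Size the products on 1% agarose and sequence them with long reads. A site where the carrier matches the reference from flank to flank is intact, however sharp its clipping.

Correct any recovered segment with your short reads, locate it by BLAST and insert it into the reference, adjusting the junctions until reads cross them unclipped. Remap all animals and revisit both positions. If the segment accounts for both, expect the stacks to largely disappear. Report the junctions found in the sequenced products in place of the caller's coordinates.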